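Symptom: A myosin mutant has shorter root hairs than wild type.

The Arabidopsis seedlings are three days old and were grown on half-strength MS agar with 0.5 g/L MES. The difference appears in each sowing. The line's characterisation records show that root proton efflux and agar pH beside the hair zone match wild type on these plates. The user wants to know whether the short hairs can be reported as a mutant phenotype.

Report the phenotype. Short hairs can mislead when a line pumps out extra protons, because weakly buffered agar turns acidic and curtails hair growth. Such lines need 10 mM MES plates alongside standard ones, since the ranking may reverse. This mutant matches wild type in both proton efflux and local pH, so extra acid cannot explain its hairs. Keep the standard plates, measure mature hairs at the same age and average them within each seedling. Compare genotypes with sowing as a block, and give the difference with its confidence interval.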